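Cell sorting is meant to deliver a pure population, such as the outer layer of the larval zebrafish heart. Cells showing a muscle label are normally discarded. For unknown reasons, however, some true outer cells on the ventricle carry that signal faintly, so the purified sample underrepresents one region.

Biochemists likewise seek certainty by demanding that two proteins each pull the other out of an extract. Real partners in a membrane complex often succeed in only one direction, possibly because the tag used for capture is buried. In both procedures, a test intended to remove impostors consistently removes a subset of legitimate members.

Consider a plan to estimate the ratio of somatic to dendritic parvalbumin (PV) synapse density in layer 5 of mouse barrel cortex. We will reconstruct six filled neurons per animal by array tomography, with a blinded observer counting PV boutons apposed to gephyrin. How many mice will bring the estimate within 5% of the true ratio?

Before calculating, look at the compulsory marker. Losses built into a definition recur in every replicate and never average out. Gephyrin corresponds to the return pull-down, and the soma to the depleted ventricle: the marker is undetectable at roughly 20–33% of somatic PV synapses and 10% of dendritic ones.

With missed fractions s and d, the observed ratio equals the true ratio × (1 − s)/(1 − d). Taking s = 0.3 and d = 0.1 gives a factor of 0.78. More mice would only narrow the interval around a wrong value.

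Instead, score PV boutons containing the presynaptic marker VGAT and apposed to GABA-A receptor α1 on the cell. Run a pilot with electron microscopy to obtain each compartment's detection rate. Subtract false positives, divide by those rates, and calculate animal numbers from the corrected ratios, allowing for uncertainty in the rates themselves.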